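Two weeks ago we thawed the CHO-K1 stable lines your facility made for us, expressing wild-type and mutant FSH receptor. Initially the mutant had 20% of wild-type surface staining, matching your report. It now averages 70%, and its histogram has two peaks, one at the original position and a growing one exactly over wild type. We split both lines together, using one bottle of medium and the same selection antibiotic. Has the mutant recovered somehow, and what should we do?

Your mutant culture has most likely been contaminated with wild-type cells, which are now taking over. Recovery through better folding would tend to shift the whole population, whereas you have unchanged mutant cells plus a growing population exactly matching wild type. Splitting the lines together from one bottle provides a route, and the shared antibiotic cannot remove the intruders.

To confirm it, extract genomic DNA from the current culture, amplify across the mutation with primers specific to the receptor cDNA, and Sanger sequence it. Include the wild-type line and the earliest mutant material you have. A mixed trace at the mutated position would effectively settle it. If you see only mutant sequence, the next likeliest explanation is outgrowth of a higher-expressing subpopulation, particularly if the line is a pool. In that case, sort the two peaks and compare their genotype and receptor mRNA or total protein.

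Meanwhile, stop using this culture, save a pellet, and quarantine anything frozen from it. Discard the opened medium, PBS and trypsin, then thaw an original mutant vial and check its staining and genotype. Sequence or replace the wild-type culture too, as transfer can go both ways. If you have no untouched vial, ask us about replacement stock. Single-cell cloning followed by sequencing is the last resort, and is safer than bulk sorting, where a few remaining wild-type cells could take over again.

From now on, give each line its own reagents and have only one in the hood at a time, mutant first. Freeze several early vials and check the histogram with each experiment, since an average hides a small second peak. If that peak returns despite separate handling, tell us so we can test our bank for low-level contamination.

Treat mutant data from these two weeks as suspect, especially cAMP results, because even a few wild-type cells can produce a substantial FSH response.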